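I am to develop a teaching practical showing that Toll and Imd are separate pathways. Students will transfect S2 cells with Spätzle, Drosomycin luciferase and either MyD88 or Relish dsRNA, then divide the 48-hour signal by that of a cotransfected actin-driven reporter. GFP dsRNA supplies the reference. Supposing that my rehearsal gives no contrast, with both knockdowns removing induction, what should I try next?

Most people would suspect uneven transfection, but the cotransfected normaliser already accounts for that.

I am more concerned that each intervention is expected to break exactly one thing. Where functions lean on the same machinery, removing one can cripple another and so look more essential than it is. Shuffling connection strengths in a simulated neural network is meant to erase learned wiring, but probably destabilises activity too, exaggerating the wiring's importance.

Relish knockdown is my shuffle. It is meant to erase Imd signalling, but if it also disables the Toll readout, my students will conclude that Spätzle works through Imd. I might waste weeks replacing perfectly good cultures.

In these cells, the Spätzle response at Drosomycin can depend on Relish as well as Dorsal, while surviving loss of upstream Imd components. The factors may cooperate at the promoter, though that is unproven, and findings vary between laboratories. My next rehearsal will therefore check our stock with Imd and Kenny dsRNAs. I will test both against Spätzle and against an Attacin A reporter given heat-killed E. coli for four hours. If they reduce both responses, I will look for unintended Imd stimulation. If they suppress only Attacin A, the class will use Imd in place of Relish, keeping MyD88 as the Toll block.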